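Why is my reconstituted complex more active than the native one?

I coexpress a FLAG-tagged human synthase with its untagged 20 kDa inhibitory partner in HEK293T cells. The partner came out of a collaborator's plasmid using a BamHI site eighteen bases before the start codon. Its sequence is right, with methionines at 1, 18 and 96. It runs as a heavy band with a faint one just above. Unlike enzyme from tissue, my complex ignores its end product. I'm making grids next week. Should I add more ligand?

The faint upper band may be your only full-length protein. Starting at Met18 would remove about 1.9 kDa, leaving a partner that could assemble yet fail to inhibit, and those eighteen inherited bases may encourage that start. Postpone the grids. Reclone without them, leaving residue two native, and express a deliberate Met18 truncation alongside. If your heavy band matches it, truncation is likely, which N-terminal sequencing can confirm. The mechanism is unproven, so check that the rebuilt partner gives a single higher band and retest inhibition before freezing anything.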